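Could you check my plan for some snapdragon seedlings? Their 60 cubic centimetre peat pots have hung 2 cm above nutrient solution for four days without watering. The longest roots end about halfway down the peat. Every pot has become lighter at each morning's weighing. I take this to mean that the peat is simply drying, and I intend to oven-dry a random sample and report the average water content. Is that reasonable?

Your roots are still inside the peat, so nothing connects it to the solution. Suspended pots can become very wet once roots cross, because even three stuck together can draw liquid up 1–2 cm and keep peat over 70% water by volume. An average can then conceal a mixture of wet and dry pots. Yours have no such supply, so your interpretation is right. Weigh your random sample, dry it to constant weight, and calculate each percentage as 100 × grams lost / 60. Report the mean, spread and sampling day.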